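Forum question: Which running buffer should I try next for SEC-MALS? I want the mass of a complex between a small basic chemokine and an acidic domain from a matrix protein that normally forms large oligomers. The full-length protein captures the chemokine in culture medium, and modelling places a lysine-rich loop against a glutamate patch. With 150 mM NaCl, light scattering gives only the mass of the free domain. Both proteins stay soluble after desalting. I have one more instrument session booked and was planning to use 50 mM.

Best answer: Go down to 5 mM NaCl in 20 mM HEPES, pH 7.2, for dialysis, mixing and running. Your isolated domain lacks the oligomer's multiple contacts, and salt screens its attraction while the column pulls the partners apart. Even 10 mM can undo most of such a complex. That threshold rests on thin evidence, so test small increases afterwards. Free chemokine may stick to the resin, which is an acceptable loss. Look for both proteins in the peak by SDS-PAGE. Since low salt also favors nonspecific binding, confirm by native mass spectrometry near 5 mM ammonium acetate.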